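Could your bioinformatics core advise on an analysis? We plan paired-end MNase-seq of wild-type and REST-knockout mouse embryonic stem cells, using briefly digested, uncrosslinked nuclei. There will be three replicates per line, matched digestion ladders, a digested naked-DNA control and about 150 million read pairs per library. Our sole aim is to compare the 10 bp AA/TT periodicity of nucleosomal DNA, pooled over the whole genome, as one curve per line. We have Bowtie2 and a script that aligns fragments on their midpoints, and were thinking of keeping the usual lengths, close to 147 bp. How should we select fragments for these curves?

Each read pair registers two nuclease cuts and the distance between them. The curve is meant to show AA/TT frequency by position within the nucleosome. Getting from one to the other requires that fragments be mostly nucleosomal, that their midpoints approximate the dyad, and that selection act alike in both lines.

The midpoint is the link most easily assumed. Brief digestion leaves many fragments with unequal lengths of linker, and ten extra bases on one side move the midpoint by five, enough to put a 10 bp pattern out of phase. Admitting the whole mononucleosome band would therefore blur the curve. Fragments close to 147 bp are the likeliest to have been trimmed to the core on both sides, so the proposed selection already addresses this.

Such fragments may be a minority in a light digest, but even 2% of 150 million pairs leaves three million per library, ample for one pooled curve. They may also overrepresent readily digested chromatin, which would matter for measuring occupancy at particular sites. Here the matched ladders support comparable sampling in both lines, and three replicates will show the variation between digests.

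Uncrosslinked, lightly digested nuclei can also yield fragments protected by other protein complexes, though results on this differ between laboratories. These could mislead an analysis centered on REST sites, but across the whole genome nucleosomes should overwhelmingly dominate at core length. By the same arithmetic, changes confined to REST sites will barely move the curves, which is consistent with the stated global aim. MNase's preference for cutting at A/T chiefly marks fragment ends, is shared by both lines, and can be seen in the planned naked-DNA control. None of these concerns calls for a different size class or another digestion.

The usual selection is appropriate. Keep properly paired, confidently mapped fragments of about 145 to 149 bp, using the same window for every library, and align them on their midpoints with the existing script to produce the curve for each line.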